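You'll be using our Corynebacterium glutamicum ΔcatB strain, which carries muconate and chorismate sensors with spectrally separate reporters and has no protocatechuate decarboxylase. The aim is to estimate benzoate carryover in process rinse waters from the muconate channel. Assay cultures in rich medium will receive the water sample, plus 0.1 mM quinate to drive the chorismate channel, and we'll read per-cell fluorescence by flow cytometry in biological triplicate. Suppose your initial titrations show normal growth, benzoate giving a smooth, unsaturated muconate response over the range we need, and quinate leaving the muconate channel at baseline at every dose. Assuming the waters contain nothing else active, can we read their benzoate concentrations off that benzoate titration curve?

I have a curve for benzoate alone, and I want to apply it to cells receiving benzoate and quinate together. Benzoate goes through catechol to muconate, which accumulates without CatB. Quinate goes to protocatechuate, which cannot reach catechol without the decarboxylase. That agrees with the flat quinate titration, so I can dismiss both muconate made from quinate and appreciable spectral spillover.

But that titration had no benzoate in it. If quinate halved benzoate uptake or conversion, the muconate channel would still have sat at baseline. I therefore have no measurement of its effect on the slope.

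Is 0.1 mM too little to matter? It is about 19 mg/L, against grams per litre of nutrients, so I expect little effect through carbon supply or growth, consistent with the normal growth observed. As a signal, though, it is substantial: it was chosen to drive a sensor, and it may equal or exceed the benzoate from a diluted rinse water. Aromatic-responsive regulators often act at micromolar concentrations, and quinate feeds the other branch of the same β-ketoadipate pathway. The hours needed to accumulate reporter leave ample time for transporter and dioxygenase levels to change, and the second reporter will be drawing on expression capacity too. I don't know the size or direction of any interaction in this strain, but I can't argue that it is small. On an unsaturated curve it would pass straight into the inferred concentration, equally in all three replicates.

Reading the waters off the existing curve thus risks a systematic error that these controls could not reveal. I'll rerun the benzoate standards with 0.1 mM quinate, at the same sample dilution and readout time as the unknowns, and use that curve instead.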